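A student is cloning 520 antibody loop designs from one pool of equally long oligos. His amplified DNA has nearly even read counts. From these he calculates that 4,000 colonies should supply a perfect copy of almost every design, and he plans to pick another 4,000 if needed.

Why might his estimate fail?

Ligation, transformation and plating can distort abundances, leaving perhaps half the designs unrecovered. Evidence is sparse, so he must check his pool.

What should he calculate instead?

He should sequence plasmids from sister plates bearing far more than 4,000 colonies, then average 1 − (1 − u·p·q)^N over every design. N counts picks, p is plated frequency (zero when undetected), and u and q are pilot clones' usable and perfect fractions.

Would doubling the picks fix a low plateau?

It would barely help. Depleted designs need recloning or resynthesis.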